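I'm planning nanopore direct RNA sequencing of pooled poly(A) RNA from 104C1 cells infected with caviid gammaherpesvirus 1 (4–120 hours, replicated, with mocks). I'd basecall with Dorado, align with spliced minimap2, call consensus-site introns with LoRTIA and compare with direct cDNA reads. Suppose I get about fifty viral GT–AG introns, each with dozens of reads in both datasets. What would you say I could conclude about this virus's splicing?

The obvious reading is that the virus really does splice its transcripts at about fifty places. The introns have canonical ends, good read support and agreement between two library types.

What I would ask is whether sequencing or alignment could manufacture those gaps. Nanopore reads do contain deletions, and minimap2 favours GT–AG boundaries in spliced mode, so the motif alone is not fully independent evidence. But basecalling errors mostly remove one or a few bases, whereas introns typically span tens to thousands. To make a false intron here, dozens of reads would have to lose the same long stretch, with the same endpoints and good alignment on either side.

It would also have to happen in both datasets. Direct RNA and cDNA sequencing read different molecules with different basecalling models, so their errors largely differ. Reverse transcriptase can create false introns by jumping between short repeats, but that cannot explain a gap in the native RNA strand. The two datasets do share an aligner, which could shift a boundary by a few bases or misplace an occasional read in a tandem repeat. That might affect an individual call, but it could not plausibly generate fifty well-supported junctions.

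So the straightforward reading holds. You could conclude that this virus uses splicing extensively in 104C1 cells, and report these as high-confidence introns, with coordinates and read counts. Reads spanning several junctions will show which introns occur together, and mapping them onto the open reading frames will show which join coding exons and which lie in untranslated regions. Because the time points are pooled, the result is a catalogue across 4–120 hours without timing information, and rarer junctions may remain to be found. The ones you have are good evidence of genuine viral splicing.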